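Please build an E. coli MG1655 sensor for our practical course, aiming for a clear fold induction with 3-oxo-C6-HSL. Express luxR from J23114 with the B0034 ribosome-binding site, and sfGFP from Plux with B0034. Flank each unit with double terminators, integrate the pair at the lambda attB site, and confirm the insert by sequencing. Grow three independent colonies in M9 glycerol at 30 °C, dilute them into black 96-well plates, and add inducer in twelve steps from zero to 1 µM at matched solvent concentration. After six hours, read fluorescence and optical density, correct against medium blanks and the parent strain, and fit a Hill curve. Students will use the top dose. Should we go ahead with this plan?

These parts are usually used on multicopy plasmids, so my main question is whether one chromosomal copy supplies enough LuxR and enough fluorescence. J23114 is weak, and integration lowers its output further. However, B0034 gives strong translation, the inducer stabilizes LuxR, and there is only one Plux copy to occupy. Limited LuxR could shift the response towards higher concentrations or lower its ceiling, but students will use 1 µM, well above the nanomolar range where this receptor normally responds. I expect clear induction, though I can't predict the exact fold.

The reporter will also be dimmer than on a plasmid. Induced Plux is strong, sfGFP matures well at 30 °C, and M9 glycerol has little background fluorescence, so the induced signal should be readable. Uninduced cells may sit close to the parent strain, making the numerical ratio uncertain, but the parent measurements will reveal that, and the contrast would still serve the class.

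I see little risk from the host. MG1655 makes no acyl-homoserine lactone, and although its SdiA can bind these molecules, any modest contribution to Plux activity would not spoil the demonstration. The terminators should limit read-through from luxR or the chromosome. Inducer hydrolysis should be minor over six hours in buffered, near-neutral medium, and although growth on glycerol is slow, that period allows a few doublings and ample reporter accumulation. Matched solvent and density correction cover the obvious measurement artefacts.

I will build and test the sensor as planned. The twelve-step titration across three colonies will already show whether the top dose gives students a clear, reproducible response.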